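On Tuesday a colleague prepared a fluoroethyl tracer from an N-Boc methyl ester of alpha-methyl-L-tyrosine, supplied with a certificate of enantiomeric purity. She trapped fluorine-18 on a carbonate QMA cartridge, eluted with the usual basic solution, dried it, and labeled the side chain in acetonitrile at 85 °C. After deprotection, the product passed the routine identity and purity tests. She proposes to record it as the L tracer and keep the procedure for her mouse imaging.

Her proposal is sound. A Boc-protected methyl ester deserves a second look when its stereocenter carries a hydrogen, because hot base can remove that proton and leave nearly racemic product. In that situation, tosylate elution offers little rescue, and conditioning with bicarbonate makes the eluate more basic than a water rinse does. The most useful change then appears to be N-trityl protection with a tert-butyl ester.

Her compound, however, is an alpha-methyl amino acid. The methyl group occupies the position of that hydrogen, so the stereocenter cannot enolize. Fluoride substitution takes place on the side chain and breaks no bond to the alpha carbon. The product therefore inherits the configuration of the certified precursor.

She should keep her protecting groups, cartridge preparation, and eluent. Ordering a trityl precursor would cost time with no stereochemical benefit, and changing the eluent could cost yield. She can file the certificate with the batch record, list the product as the L tracer, and proceed to imaging under the normal release checks.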